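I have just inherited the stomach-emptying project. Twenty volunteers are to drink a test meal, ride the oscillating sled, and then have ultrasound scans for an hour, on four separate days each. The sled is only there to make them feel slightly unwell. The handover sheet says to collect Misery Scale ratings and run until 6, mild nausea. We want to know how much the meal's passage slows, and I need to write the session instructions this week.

I need the meal to stay down, or the scans mean nothing. Four points between 6 and vomiting at 10 look comfortable, but they are only ranks, and someone can cross them in 30 seconds. With repeat visits I should expect something like a quarter of people to retch or vomit, so 20 × 0.25 gives five. Losing their scans would probably remove my strongest responders too.

Does the question really require nausea? If so, I keep 6, tell volunteers that vomiting is expected in some people, and plan on 6–25% for any one session, stocking bowls and cleaning materials for the top figure.

I think earlier symptoms will do. I will write "stop at the first 5 or above" and ask to hear about every change immediately. I will also forbid extra minutes for anyone who seems stable, since a plateau can come right before a surge.

I cannot promise that this works. The lower cutoff is untested, the rates are shaky, and a test meal might change them. I will pilot it, note retching and vomiting throughout scanning, count by person and by visit, and drop to 4 if necessary.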